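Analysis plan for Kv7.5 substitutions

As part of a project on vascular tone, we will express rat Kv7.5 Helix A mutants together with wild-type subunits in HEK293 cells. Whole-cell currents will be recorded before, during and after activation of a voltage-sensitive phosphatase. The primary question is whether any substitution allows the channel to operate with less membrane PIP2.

The natural first analysis would equate slower decay with tighter binding. However, Kv7.2 channels containing A337T or A337G decay slowly in CHO cells despite requiring more PIP2. Because this may or may not extend to Kv7.5, we will test requirement directly.

We will compare absolute mutant and wild-type current densities at +40 mV, with and without PIP2 enrichment by PIP5K, using wild-type Kv7.2 to confirm enzyme activity. Decay and recovery will be separate outcomes. Slow mutants that begin low and catch up will be reported as having increased requirement and delayed responses, with affinity undetermined.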